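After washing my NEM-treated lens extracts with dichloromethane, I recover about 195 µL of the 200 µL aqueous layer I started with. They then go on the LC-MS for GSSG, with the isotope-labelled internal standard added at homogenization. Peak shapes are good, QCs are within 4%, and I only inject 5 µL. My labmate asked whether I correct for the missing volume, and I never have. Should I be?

No, you don't need to correct for it. Your result comes from the ratio of GSSG to its labelled internal standard, and because the standard goes in at homogenization, any liquid you leave behind takes both with it in the same proportion. Recovering 195 µL, or even 150 µL, gives the same answer. The ratio is also unaffected if the aqueous layer shrinks or swells slightly during the wash.

Applying a 200/195 correction would actually introduce an error of about 2.6%. The quantities that matter are the amount of internal standard added and the lens weight or protein you normalize to.

Leaving a few microlitres at the interface is good practice anyway, since it keeps dichloromethane out of the vial, and you have plenty for a 5 µL injection. With good peaks and QCs within 4%, carry on as you are, and tell your labmate that the internal standard already accounts for the loss.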